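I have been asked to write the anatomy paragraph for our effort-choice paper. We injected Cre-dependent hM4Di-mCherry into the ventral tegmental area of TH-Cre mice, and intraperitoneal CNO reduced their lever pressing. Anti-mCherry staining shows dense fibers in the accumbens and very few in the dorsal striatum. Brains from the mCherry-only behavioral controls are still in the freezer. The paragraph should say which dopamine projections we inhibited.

What does this stain actually follow? The tag is attached to the receptor, so I am seeing where receptor accumulates. Dorsal axons could carry too little to detect, even with antibody, and still lose output when CNO inhibits their cell bodies. I cannot yet write "predominantly accumbens."

I need those frozen controls, because free mCherry fills axons. First I will check that serotype, promoter, titer, volume, coordinates and expression time were comparable. Then I will compare the labeled midbrain populations, watching for nigral spread, and stain and image matched striatal sections identically.

If the maps agree, I can claim preferential targeting. If free mCherry reaches further dorsally, that territory was potentially affected. Trafficking would be the likely explanation, but evidence for it is thin, and injections vary between mice. Calling the dorsal striatum spared would require measuring dopamine release there with and without CNO.

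For now, my draft reads: "Receptor immunoreactivity was dense in the accumbens and sparse dorsally. Because the fusion may underreport projections, inhibition may have included dorsal striatal outputs."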